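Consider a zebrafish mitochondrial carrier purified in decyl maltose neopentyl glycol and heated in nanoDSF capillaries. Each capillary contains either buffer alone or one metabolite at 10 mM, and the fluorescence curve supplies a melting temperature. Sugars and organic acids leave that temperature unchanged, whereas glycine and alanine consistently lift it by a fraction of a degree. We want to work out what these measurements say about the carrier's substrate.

Calling this an amino acid carrier would attribute the whole shift to recognition. For protein p and concentration c, write approximately:

ΔTm(p,c) = Tm(p,c) − Tm(p,0) = S(p,c) + N(p,c) + error.

Here S represents specific binding and N represents nonspecific stabilization. For glycine or alanine at 10 mM, N can be about 0.5–1°C, enough to explain everything observed.

Replication reduces the error but leaves N. A similar compound may have a similar N, inactive compounds say nothing about it, and increasing c can increase both terms.

To estimate N, we need proteins for which S should vanish, such as the dicarboxylate, phosphate and ADP/ATP carriers. Measure them and the target at 10 and 50 mM in matched buffer, detergent and lipid, using independent preparations. At each concentration:

S(target) ≈ ΔTm(target) − mean ΔTm(comparison carriers).

N varies between proteins and has been examined in few, so inspect the individual shifts too. A target within their spread provides no convincing candidate, and the library needs broadening. One well above it supports binding, with transport still to be tested in liposomes.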